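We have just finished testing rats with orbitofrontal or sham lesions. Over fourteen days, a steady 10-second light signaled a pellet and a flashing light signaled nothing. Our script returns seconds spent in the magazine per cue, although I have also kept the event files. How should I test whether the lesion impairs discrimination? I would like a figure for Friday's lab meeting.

A quick plot of seconds could show a deficit in rats that learned perfectly well. Even intact rats differ in whether they wait, revisit or hurry to the magazine, and a lesion might shift that preference.

Go back to the event files for trialwise entries, percentage time and reversed latency, meaning 10 minus the seconds to first entry. Use zeros for no activity and one latency convention for heads already inside.

Now work one rat at a time. Standardize each measure over all its trials, with lights and days pooled, and extract the first principal component without cue labels. Flip it if necessary so that approach scores high. A fit shared across rats would impose one response style on everybody.

Test lesion × cue and lesion × cue × day on each rat's mean scores, and give Friday's figure four panels: the three measures and the component. Differences limited to raw panels suggest changed style, while one surviving in the component favors impairment. Evidence with lesions is very thin, so verify the scores against each rat's raw curves.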